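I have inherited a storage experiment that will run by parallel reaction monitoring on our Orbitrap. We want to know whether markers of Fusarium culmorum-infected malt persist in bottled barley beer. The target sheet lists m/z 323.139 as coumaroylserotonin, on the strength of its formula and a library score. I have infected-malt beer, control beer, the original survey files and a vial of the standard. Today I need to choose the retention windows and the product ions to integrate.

An amide has exactly the same mass whichever side of the amide bond carries a given oxygen. No resolving power will separate such precursors, and a library score can be respectable for the wrong isomer. That matters to me because the 323.140 feature in this kind of beer yields cinnamoyl at 131.050, while coumaroylserotonin yields 147.044 and has a different retention time. Rising with serotonin does not make them the same compound. If I take my window and fragment from the vial, I could integrate baseline for the whole experiment.

First, I will find the acyl ion in the survey spectrum of the beer itself and subtract it from 323.139. By calculation, 131.049 leaves 192.090, meaning cinnamoyl with oxygenated serotonin or an isomer. An ion at 147.044 leaves 176.095, meaning coumaroyl with serotonin, and 163.039 leaves 160.100, meaning caffeoyl with tryptamine. This decision governs everything else.

Second, assuming I see cinnamoyl, I will center the window on the beer peak and optimize collision energy on the extract. I will integrate 131.05 and evaluate 103.05 and 77.04 as qualifiers, setting the scan range low enough to record them. During development I will keep the window wide and extract 147.04 too.

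Third, I will look for relatives with that acyl group. A likely one is 307.144, tentatively cinnamoylserotonin, which should elute slightly later and lose 130.042 to give an amine ion at 177.103.

Fourth, I will add the standard to an extract. Two peaks with different acyl ions would exclude the name on the sheet. I will also confirm that my fragment traces coelute with the survey feature and exceed those in control beer.

Finally, I will plot relative response against storage time, labeled as a putative oxygenated cinnamoyl-serotonin derivative, because the amine's structure and oxygen positions are unsettled. The assignment rests on little material, and other malts may contain real coumaroylserotonin, so each gets its own check.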